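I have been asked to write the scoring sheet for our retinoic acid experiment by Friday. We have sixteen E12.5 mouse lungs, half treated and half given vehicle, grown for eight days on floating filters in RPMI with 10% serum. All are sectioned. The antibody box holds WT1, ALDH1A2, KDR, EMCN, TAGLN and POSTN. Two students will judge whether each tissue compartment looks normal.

My first impulse is to define normal as a continuous WT1-positive border. But that describes a lung taken straight from the embryo. After eight days on a filter, I should expect neither WT1 nor ALDH1A2 to outline the mesothelium reliably, even with vehicle alone. Scoring just the upper surface won't rescue this, and neither will accepting either marker, since both can fail together.

KDR is doubtful too. I'll start with EMCN for vessels, TAGLN for smooth muscle (ACTA2 would also do) and POSTN for fibroblast matrix.

Before drafting anything, I'll stain several independent vehicle explants together with uncultured E14.5 sections. A clean border on the latter alone would point to culture as the cause. Only markers that consistently label the right structures in my controls go on the sheet. That check matters because the evidence behind my expectations is thin.

The default instruction will read: "Mesothelium is not assessable. Do not estimate coverage or penalize missing, patchy or misplaced WT1 or ALDH1A2."

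Finally, I'll give the students disguised controls. If they flag those, I rewrite the sheet.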